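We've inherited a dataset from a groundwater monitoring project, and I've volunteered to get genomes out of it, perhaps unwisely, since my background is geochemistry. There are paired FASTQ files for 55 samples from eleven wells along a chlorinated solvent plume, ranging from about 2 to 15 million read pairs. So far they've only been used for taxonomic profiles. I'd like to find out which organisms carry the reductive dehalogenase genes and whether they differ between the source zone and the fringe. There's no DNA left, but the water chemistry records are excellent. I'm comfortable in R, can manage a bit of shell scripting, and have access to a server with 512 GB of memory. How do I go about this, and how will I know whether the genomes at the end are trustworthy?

Assemble and bin the reads, expecting genomes only for abundant organisms.

1. Trim with fastp and co-assemble each well with metaSPAdes, pooling similar wells if recovery is poor.
2. Map all samples separately to each assembly, bin with MetaBAT2 and SemiBin2, and combine with DAS Tool. Noisy, near-zero coverage across many shallow samples can mislead binners. If bins are poor, try MetaGen, which models raw counts. It doesn't always help, so compare bin quality.
3. Dereplicate with dRep at 95% identity and classify with GTDB-Tk.
4. Search all contigs for dehalogenases (Pfam PF13486), comparing hits with the Reductive Dehalogenase Database.
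5. Compare CoverM abundances against zone and chemistry in R, treating wells as replicates.

Trust genomes with over 90% completeness and under 5% contamination in CheckM2 that also pass GUNC; 50% and 10% are usable limits. Dehalogenases often sit on mobile elements that bin badly, so check their coverage and neighbouring genes before naming a host.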